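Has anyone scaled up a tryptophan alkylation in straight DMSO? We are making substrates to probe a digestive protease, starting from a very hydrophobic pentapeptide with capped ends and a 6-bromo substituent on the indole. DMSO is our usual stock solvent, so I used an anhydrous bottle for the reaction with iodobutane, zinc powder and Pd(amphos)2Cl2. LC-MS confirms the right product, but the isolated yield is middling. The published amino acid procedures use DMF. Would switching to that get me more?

Switch only part of the way, to three parts dry DMF and two parts dry DMSO by volume.

Your DMSO is probably doing something useful. Protected amino acids dissolve readily in DMF, whereas peptides like yours often do not, and in that state they couple sluggishly and lose much of their bromine. A complete switch could leave you worse off. On the other hand, although this Negishi reaction runs in pure DMSO, it does better when DMF makes up most of the solvent. Coordination of the metals by DMSO is a possible explanation, though unproven.

Make sure the peptide dissolves in the blend at your intended concentration, degas it with argon, and keep your other conditions unchanged. Before scaling up, split a small portion between 3:2 and 3:1, because experience with these blends is very limited. Do not abandon the 3:1 vial just because a little peptide remains undissolved.

Pick the winner by its product peak at 220 nm. Disappearance of bromide will mislead you, as it includes the debrominated material, which appears 78 Da below the bromine-79 precursor.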